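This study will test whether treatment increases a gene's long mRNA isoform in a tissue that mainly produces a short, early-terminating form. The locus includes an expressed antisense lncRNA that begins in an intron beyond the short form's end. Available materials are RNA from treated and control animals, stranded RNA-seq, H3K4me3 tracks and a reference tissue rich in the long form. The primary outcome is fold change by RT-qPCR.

**Primary assay.** The forward primer will lie upstream of the lncRNA promoter, in the host's direction, and the product will cross a splice junction absent from the short isoform. Distal junctions will not define the outcome. The promoter may also drive a sense RNA that splices onto those exons, raising the baseline and masking induction.

**Mapping.** Before ordering primers, we will locate the promoter by H3K4me3 and search nearby sense reads for an unannotated first exon. Subsequent exons will be considered shared unless the data show otherwise. This check is needed because the evidence comes from Trdn in mouse heart and may not generalize.

**Calculation.** Each assay will yield Q = E^(Cq of reference tissue − Cq of sample), with E the amplification factor per cycle. Fold change will be the treated-to-control ratio of upstream Q after reference-gene normalization.

**Verification.** A distal assay will run in parallel. If its Q greatly exceeds the upstream value, we will perform 5′ RACE. Because intermediate isoforms may share the upstream junction, full-length identity will require long-range PCR or protein sizing.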